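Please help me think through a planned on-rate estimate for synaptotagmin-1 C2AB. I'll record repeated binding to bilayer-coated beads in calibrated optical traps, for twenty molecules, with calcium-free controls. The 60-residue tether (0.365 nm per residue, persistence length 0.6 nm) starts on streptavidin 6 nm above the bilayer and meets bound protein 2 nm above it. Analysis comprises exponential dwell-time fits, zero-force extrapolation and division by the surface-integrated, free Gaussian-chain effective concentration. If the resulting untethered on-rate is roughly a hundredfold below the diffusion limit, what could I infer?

Let's start with what a free Gaussian chain assumes: a long, flexible polymer that is modestly stretched and has no wall nearby. Our contour length is 21.9 nm, or about 18 Kuhn segments. The mean-square end-to-end distance is roughly 26 nm², giving a vertical standard deviation of about 3 nm. We need to span only 4 nm vertically, so finite extensibility hardly matters.

We do have a wall, because the linker cannot cross the bilayer. We can size that effect by subtracting a mirror-image chain starting 6 nm below the surface. At the binding height, the image term relative to the direct term is exp[−(64 − 16)/17.5], or about 0.065. We thus lose 6.5% of the binding configurations, but also about 4% of all configurations, so the effective concentration falls by only about 2%. The bulk of C2AB and streptavidin could add a larger correction, perhaps severalfold, but erasing our result would take a factor of a hundred.

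We also rely on the extrapolation to recover unloaded binding. A flexible tether's extension changes with force, so we should use its stretching energy rather than a fixed transition distance. A hundredfold error corresponds to about 4.6 kT, whereas misjudging the distance by 1 nm at a few piconewtons costs roughly 1 kT. That limits our precision but is unlikely to close the gap.

Provided we express the rate and the diffusion limit on the same basis, such as per lipid, we can infer that C2AB association is substantially slower than diffusional encounter under these conditions. Loosely, about one encounter in a hundred yields a stable, detected bound state, with severalfold uncertainty. That amounts to an effective barrier of roughly 4–5 kT, which could reflect orientation, calcium occupancy or loop insertion, although this measurement alone cannot tell us which.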